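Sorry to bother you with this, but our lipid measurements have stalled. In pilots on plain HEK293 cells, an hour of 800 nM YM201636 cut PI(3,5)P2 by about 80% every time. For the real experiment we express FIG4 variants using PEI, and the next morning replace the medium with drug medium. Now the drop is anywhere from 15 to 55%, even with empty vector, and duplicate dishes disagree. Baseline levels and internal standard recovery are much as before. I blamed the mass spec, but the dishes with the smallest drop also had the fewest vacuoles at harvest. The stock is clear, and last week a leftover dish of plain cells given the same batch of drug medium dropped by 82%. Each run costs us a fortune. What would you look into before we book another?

I'd look first at PEI carryover. YM201636 can precipitate with transfection reagent left after a single medium change, lowering the dose despite a clear stock. Fewer vacuoles suggest weaker inhibition, and the 82% result clears the drug medium. Whether PEI does this needs checking, and its effects on cells, dilution by leftover medium, or higher density could contribute.

Use vacuoles as a cheap readout. At matched density, compare plain cells with empty-vector cells given your usual change, at least three gentle washes with warm complete medium, or washes plus 24 hours' recovery. Run triplicates at 800 nM, with identical volumes and timing. Check microscopically for precipitate against a transfected DMSO control.

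If washing helps, it's carryover, so wash every dish that way. If only recovery helps, dose a day later. If neither does, wash more, then titrate the drug, try 100 nM apilimod, or make stable lines. Book the run once replicates match plain cells in vacuole number and size, since even partial doses produce some vacuoles.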